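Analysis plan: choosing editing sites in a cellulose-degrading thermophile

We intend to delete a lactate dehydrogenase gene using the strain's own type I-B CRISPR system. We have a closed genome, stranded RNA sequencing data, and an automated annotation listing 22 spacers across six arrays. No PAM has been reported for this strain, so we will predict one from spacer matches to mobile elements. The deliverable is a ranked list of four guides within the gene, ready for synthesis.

Return any terminal block shared by the spacers to the repeat before searching for targets or choosing guides. With few intact repeats, annotation software can assign part of the repeat to every spacer. An extra k bases add about 0.75k mismatches to a real target. At the 5′ end, they also move the extracted flank past the PAM. Our guides would inherit both a wrong motif and a wrong length. How often this happens is unknown, and all six arrays could share the error.

1. Extract the arrays with their surrounding DNA, group them by repeat family, and orient them from the stranded reads.

2. Align distinct spacers at their 5′ ends and separately at their 3′ ends. For each column, divide the count of the commonest base by the number of spacers. A terminal run of values near one marks likely repeat sequence, and k is its length. Ignore a lone conserved position.

3. Reassign those k bases to the adjoining repeat, extending the outermost copy equally even if it diverges. Confirm that internal repeats match each other and any characterized relative. Keep the annotation if spacer ends vary and repeats are full length.

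4. Align the gaps between neighboring arrays to recover overlooked degenerate repeats and their spacers.

5. Search phage and plasmid sequences, excluding CRISPR arrays. Extend hits to full spacer length before filtering mismatches. Take ten bases from each side on the spacer-matching strand, remove redundant hits, and plot both flanks.

6. Require a motif that directly adjoins the 5′ end and draws on several independent spacers. Revisit boundaries if mismatches cluster at one end, and orientation if the motif appears on the 3′ side.

7. Rank sites in the gene that carry this motif, and design guides with the corrected repeat and spacer lengths. Confirm the PAM by plasmid interference before ordering the editing constructs.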